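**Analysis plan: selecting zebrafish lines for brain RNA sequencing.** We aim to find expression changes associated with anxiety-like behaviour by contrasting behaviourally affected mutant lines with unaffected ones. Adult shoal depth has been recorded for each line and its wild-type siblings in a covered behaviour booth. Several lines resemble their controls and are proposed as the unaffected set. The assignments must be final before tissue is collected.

Booth recordings alone will not define the unaffected set. Enclosure can abolish pronounced bottom-dwelling, so strongly affected lines could enter the reference group and weaken the expression contrast. Normal sibling behaviour is no safeguard, as wild types may not respond to the setting.

Before dissection, fresh shoals of every line and its controls will be filmed both in the booth and uncovered at the centre of the room. Tank, water depth and, where possible, brightness will be constant. For each depth third, we will estimate D, the mutant mean minus the sibling mean, using shoals as replicates. The interaction D(exposed) − D(enclosed) will measure context dependence.

A line will count as unaffected only if its intervals exclude a prespecified meaningful difference in both settings. A clear difference in either will count as affected, and inconclusive lines will remain unassigned. Surface-dwelling, which may emerge only in the booth, will form a separate class with no anxiety interpretation.

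Evidence for masking is limited to one gene family, so the interactions will show whether it applies to our lines.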